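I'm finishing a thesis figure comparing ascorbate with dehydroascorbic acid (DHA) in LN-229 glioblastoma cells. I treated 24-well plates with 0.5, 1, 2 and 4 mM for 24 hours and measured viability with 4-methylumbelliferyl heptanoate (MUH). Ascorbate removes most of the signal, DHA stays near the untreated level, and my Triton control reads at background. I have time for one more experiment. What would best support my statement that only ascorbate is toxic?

Spend that experiment on the DHA series, following MUH with sulforhodamine B (SRB) staining of the same wells. Ascorbate toxicity usually appears whichever readout you choose. With DHA, glioblastoma wells can hold up to about half less protein while their total esterase activity, which MUH reports, hardly changes. Your Triton control cannot reveal that. The evidence covers few lines, so check yours directly.

Set up separate 24- and 48-hour plates within both assays' linear ranges, keeping ascorbate for comparison. Photograph and count parallel wells from before dosing. After reading MUH, wash twice with cold PBS and fix for 30 minutes at 4 °C in 10% trichloroacetic acid. Rinse, dry, stain with 0.4% SRB in 1% acetic acid, and wash with 1% acetic acid. Dissolve the dried stain in 10 mM Tris base and read 520 nm minus 620 nm.

Plot 100 × (treated − blank) / (untreated − blank) for each assay. Should SRB and counts both drop, your statement becomes "DHA is active but weaker than ascorbate." Claim killing only with a dead-cell stain.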